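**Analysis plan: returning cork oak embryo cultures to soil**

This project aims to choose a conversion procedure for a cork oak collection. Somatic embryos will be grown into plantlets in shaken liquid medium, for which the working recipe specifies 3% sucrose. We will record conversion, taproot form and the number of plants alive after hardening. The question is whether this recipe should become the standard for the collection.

**Rationale.** Assessing this recipe alone would hide any losses due to its sugar. In black pepper somatic embryos, conversion in 3% sucrose produces weak taproots and roughly 50% mortality at hardening, even following a rooting passage. Conversion in 3% glucose produces thick, branched taproots and almost complete survival after direct potting. Whether that extends to oak is an open question, so we will include both sugars with no presumed advantage.

**Design.** One embryo batch, multiplied as usual, will be shared equally among at least three flasks of 3% sucrose and three of 3% glucose. Roots and glassiness will be scored on day 30. Both groups will then be potted directly and hardened side by side, so that an extra passage cannot confound the comparison.

**Analysis.** The flask is the replicate, and the primary outcome is established plants per flask. Poor establishment in both groups will prompt a review of embryo quality and hardening conditions.

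**Decision.** We will adopt glucose for the collection if it establishes more plants, and keep sucrose if it does at least as well.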